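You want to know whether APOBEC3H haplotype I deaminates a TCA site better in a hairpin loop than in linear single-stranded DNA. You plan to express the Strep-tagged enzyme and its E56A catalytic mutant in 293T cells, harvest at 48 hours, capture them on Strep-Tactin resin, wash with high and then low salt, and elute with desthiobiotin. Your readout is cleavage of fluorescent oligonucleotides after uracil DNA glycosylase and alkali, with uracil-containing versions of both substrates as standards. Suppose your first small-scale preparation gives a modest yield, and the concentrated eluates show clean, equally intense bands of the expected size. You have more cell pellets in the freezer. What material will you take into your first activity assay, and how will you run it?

A modest yield is unsurprising for haplotype I, which is unstable in cells, and it need not limit me. A clear Coomassie band represents around 100 nanograms, or four picomoles, enough for several ten-microliter reactions at 100 nanomolar. Thawing more pellets would mostly give me more of the same material.

What matters is what the protein gel cannot show. APOBEC3H binds cellular RNA tightly and dimerizes around a short duplex, which I expect to survive high salt. Longer attached RNA can obstruct DNA binding. Even one RNA segment tethered within ten nanometers has a local concentration of hundreds of micromolar, against perhaps 100 nanomolar substrate. The RNA should win, so clean enzyme could look dead on both oligonucleotides.

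RNase A should trim away that competitor while sparing the protected duplex that supports the protein. Trying to strip out every nucleotide would risk aggregation, and repurifying would waste scarce enzyme. Residual desthiobiotin should be harmless. Contaminating nucleases or deaminases should show up with E56A, and the uracil standards already cover unequal glycosylase processing of loop and linear DNA.

The comparison also depends on timing. If one substrate reacts five times faster, a long incubation could still exhaust both, so I need early rates, preferably before this fragile enzyme decays.

I will take aliquots of the existing wild-type and E56A eluates, pretreat both with RNase A at about 0.1 milligrams per milliliter for fifteen minutes at room temperature, and use them directly. I will run roughly 50 nanomolar enzyme against 200 nanomolar of each substrate at 37 °C in low salt near pH 7, sampling from two to sixty minutes, stopping with heat, and developing alongside the standards. I will compare slopes below about 20 percent conversion. My one added check is wild-type eluate without RNase. I am fairly confident that digestion will reveal usable activity, though less sure that this first time range will suit both substrates.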